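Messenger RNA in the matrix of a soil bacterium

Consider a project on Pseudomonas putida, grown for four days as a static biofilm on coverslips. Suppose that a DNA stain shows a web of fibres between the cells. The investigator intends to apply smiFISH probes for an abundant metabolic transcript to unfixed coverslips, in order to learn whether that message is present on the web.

The significant detail is that the target would lie on fibres made of DNA. In mature static biofilms of Pseudomonas aeruginosa PAO1, lasB probes fail to label such fibres while they are intact. Partial DNase I digestion produces labelling and lifts intensity as much as fivefold or so, probably by exposing RNA held in complexes with the DNA. A blank, untreated web is therefore weak evidence of absence.

For P. putida, both the gain and the survival of the fibres are unproven, but the same treatment is the place to begin. Expose coverslips to 0.05–0.1 mg/mL DNase I for 30 minutes at 37°C, rinse, and continue with hybridisation and DNA staining.

Check against an undigested coverslip, at identical settings, that the web survives and whether its labelling increases. Hybridise another digested coverslip with sense-strand probes, which can reveal binding to the gene itself as scrambled probes cannot. Make digested coverslips the main preparation, and attribute their signal to mRNA only where antisense labelling clearly exceeds sense labelling.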